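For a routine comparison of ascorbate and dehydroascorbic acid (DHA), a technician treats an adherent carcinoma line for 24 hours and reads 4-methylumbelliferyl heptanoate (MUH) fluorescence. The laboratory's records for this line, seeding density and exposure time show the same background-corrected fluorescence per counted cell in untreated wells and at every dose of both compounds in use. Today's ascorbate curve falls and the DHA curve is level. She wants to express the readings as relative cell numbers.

Each reading is F = B + kN, where B is the blank, N is cell number and k is signal per cell. MUH can mislead when treatment changes k, which may be why it can overlook DHA's effect in glioblastoma cells. Here, the records already establish that k is constant for these cells, compounds and doses.

It therefore cancels between treated and untreated wells, giving 100 × N/N₀ = 100 × (F − B)/(F₀ − B), where zero marks untreated values. She can apply this to MUH alone and report that ascorbate lowered cell number while DHA produced no detectable change under these conditions.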